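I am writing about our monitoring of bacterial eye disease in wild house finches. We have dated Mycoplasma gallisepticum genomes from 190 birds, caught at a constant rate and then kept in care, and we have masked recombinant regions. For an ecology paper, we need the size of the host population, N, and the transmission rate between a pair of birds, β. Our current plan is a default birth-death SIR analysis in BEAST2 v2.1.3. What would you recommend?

Plan on two analyses, because those defaults can exaggerate N about fivefold and cut β to about a tenth without any convergence warning. BEAST2 remains preferable for removal and sampling rates. For N and β, add approximate Bayesian computation with a tree-shape kernel:

1. Use capture dates to root and time-scale a bifurcating maximum-likelihood tree.
2. Draw ten simulated trees per candidate parameter set, keeping 190 random tips. Ladderize all trees and scale each to unit mean branch length.
3. Total Δ = 0.35·exp(−d²/2)·(1 + Δleft)(1 + Δright) over internal node pairs across trees, giving K. The term d² adds up squared gaps between corresponding child branch lengths. Tips and unmatched child configurations contribute nothing.
4. Score the candidate by k, its average K(A,B)/√[K(A,A)K(B,B)].
5. Using uniform priors and symmetric jumps, accept with probability min(1, exp[2(k_new − k_old)/τ]), with τ = 0.01 + 0.01·exp(−0.0025t) for steps t up to 10,000.

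Findings vary among laboratories and may not carry over to bacteria. Before publishing, simulate finch-like alignments and see which method returns the values you put in.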